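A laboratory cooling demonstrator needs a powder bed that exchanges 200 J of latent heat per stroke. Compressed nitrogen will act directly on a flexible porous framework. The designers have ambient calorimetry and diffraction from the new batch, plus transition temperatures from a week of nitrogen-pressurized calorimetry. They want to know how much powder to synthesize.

Remeasure the gas-exposed powder before sizing anything, using a wide ambient calorimetry scan and quantitative diffraction across its transition. Hours in a penetrating gas can leave a different material, even far below published collapse pressures, with its transition tens of kelvin away and much of its mass blocked or converted to a dense polymorph.

To see why this sets the size, note that the share of total mass still switching is f = 1 − w(dense) − w(untransformed). A calorimeter therefore sees ΔS(total) = fΔS(active). A complete stroke exchanges Q = mTΔS(total), which gives m = 200 J/[TΔS(total)] before losses.

Take T and ΔS(total) from exposed powder at working pressure. Using the fresh entropy could undersize the bed roughly tenfold, while using ΔS(active) would count dead mass as useful. Derive the operating pressures from pressurized points alone.

That magnitude rests on one framework in nitrogen, so expose fresh portions for increasing times until their ambient results plateau. Check again after storage and cycling, because the heat can keep falling while dT/dp barely moves.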